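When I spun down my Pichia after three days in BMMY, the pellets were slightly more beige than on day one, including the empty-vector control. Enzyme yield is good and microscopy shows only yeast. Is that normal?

Yes, that's normal. Pichia pellets commonly go from cream to beige or light tan over a few days on methanol, as the cells age and fill with peroxisomes rich in flavin-containing alcohol oxidase and haem-containing catalase. They also pick up some colour from the yeast extract and peptone. The same change in your empty-vector control shows that it isn't caused by your enzyme, and with good yield and clean microscopy, you can harvest and carry on as usual.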